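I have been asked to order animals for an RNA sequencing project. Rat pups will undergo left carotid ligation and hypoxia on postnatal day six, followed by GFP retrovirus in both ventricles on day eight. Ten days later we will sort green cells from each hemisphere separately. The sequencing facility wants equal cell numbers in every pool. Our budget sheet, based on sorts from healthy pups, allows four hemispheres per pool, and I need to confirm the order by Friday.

Four hemispheres will probably leave the injured pools short. My first thought was that stem cell expansion after injury would give us cells to spare. But stem cells are rare, and this virus labels accessible cells dividing around day eight. Most of those are progenitors, which the insult will probably just have depleted.

I need a pilot before ordering. I will calculate R, injured GFP cells divided by contralateral GFP cells, at 48 hours and again at ten days using our actual sorting procedure. A low early value suggests fewer founders or very early death, while a further drop suggests poorer survival or expansion. Hypoxia-only shams will tell me whether the right side is a fair baseline.

The ten-day value sets the order. If four contralateral hemispheres fill a pool, I need about 4/R injured ones, which would mean eight if R were 0.5. I cannot borrow a value, because the evidence covers few animals and one injury schedule.

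I will also record total yields. A cell type could occupy more of an injured pool while being less numerous per hemisphere.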